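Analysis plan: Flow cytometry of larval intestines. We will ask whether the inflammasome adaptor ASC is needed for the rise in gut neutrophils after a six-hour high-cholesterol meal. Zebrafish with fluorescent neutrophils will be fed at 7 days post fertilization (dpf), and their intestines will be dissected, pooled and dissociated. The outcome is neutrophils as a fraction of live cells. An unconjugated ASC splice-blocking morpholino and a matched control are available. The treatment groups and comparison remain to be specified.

The customary first choice would be to compare larvae injected as eggs. However, injected oligo is fading by 7 dpf, so similar counts could simply reflect recovered ASC. We will add the oligo to the water instead. Given this way, the ordinary splice blocker lowers ASC mRNA in gut cells that take it up and prevents myeloid accumulation after this meal, with no gavage or carrier.

At 6 dpf, siblings will be randomized to dishes of 20 µM ASC or control oligo. After 24 hours, half the dishes in each arm will receive the cholesterol meal and half a control meal, with oligo present throughout. Each dish will supply one pool, analyzed blind.

For each oligo, we will subtract the mean neutrophil fraction after the control meal from that after cholesterol. The primary estimate is the difference between these two rises, with a confidence interval accounting for clutch.

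Because knockdown is partial, any remaining rise cannot be assumed to be independent of ASC. We will report a smaller rise in the ASC arm as evidence that ASC contributes to the response.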